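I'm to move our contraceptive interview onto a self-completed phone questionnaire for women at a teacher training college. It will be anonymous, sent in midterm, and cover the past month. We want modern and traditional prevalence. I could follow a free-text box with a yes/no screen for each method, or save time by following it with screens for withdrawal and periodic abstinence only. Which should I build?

Literacy would normally be the concern, but these are all college students.

The short version trusts one class of answer to surface unaided. Yet people can omit familiar things, probably because the passive or occasional ones don't seem to answer the question. An implant or a single emergency pill could stay out of the box, leaving me with too little modern use.

In face-to-face surveys, naming methods can double implant and injectable reports. Modern gains can rival traditional ones with all methods counted, and tend to exceed them with only the most effective counted. That evidence is mixed, and I can only suspect that it carries over to an anonymous form.

I'll build the longer version and pilot it. Everyone will see every method, briefly described, whatever she typed. I'll lock the free text first, store it separately, and compare prevalence before and after the screens under both counting rules. Newly reported implants and injections will trigger a date question.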